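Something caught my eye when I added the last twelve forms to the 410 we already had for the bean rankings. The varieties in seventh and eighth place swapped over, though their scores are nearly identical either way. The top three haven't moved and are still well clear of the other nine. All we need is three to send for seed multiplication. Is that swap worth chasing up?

No, it isn't worth chasing. When two varieties have nearly identical scores, a few extra forms can easily tip their order, so treat seventh and eighth as tied. Your top three are unchanged and well clear of the rest across 422 forms, so go ahead and send them for multiplication.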